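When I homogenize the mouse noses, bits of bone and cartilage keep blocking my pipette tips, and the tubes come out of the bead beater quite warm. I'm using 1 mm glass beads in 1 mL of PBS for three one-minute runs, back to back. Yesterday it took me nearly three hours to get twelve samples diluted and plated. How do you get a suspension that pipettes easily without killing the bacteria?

I'd switch to shorter runs with a few larger beads, cool between runs, and pipette from above the debris. You only need to release the bacteria from the mucosa, so the bone can stay in pieces. Three minutes without a break is probably causing the heat, and 1 mm glass is too light to break up nasal tissue efficiently.

Trim away the skin, incisors and excess skull, then snip the nose into a few pieces in 1 mL of cold PBS. Use three to five ceramic or steel beads of about 3 mm in reinforced screw-cap tubes. Start with two 20 to 30 second runs at around 4 to 5 m/s, with one to two minutes on ice between them. Add a third only if soft tissue remains intact.

Let the fragments settle on ice for a minute or two, then transfer the upper liquid with a wide-bore tip. If it still clogs, pass it through a 70 or 100 µm strainer and rinse with a known volume, including that in your calculation. Avoid a hard spin, which pellets bacteria too.

To speed up plating, prefill a 96-well plate with 180 µL of PBS per well and make serial 20 µL transfers with a multichannel, changing tips each step. Spot 10 µL in triplicate on well-dried agar, and also spread 100 µL undiluted if you expect low counts. Twelve samples should take under an hour.

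Before the next experiment, spike an uninfected nose with a known number of your bacteria and compare counts before and after beating. If recovery drops, shorten the runs or mince and vortex instead, particularly for fragile organisms such as pneumococcus or Haemophilus. Plate the resuspended debris from one colonized nose as well, to check that you aren't leaving most of the bacteria behind. Keep the method constant within an experiment, since gentler handling may raise your counts.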